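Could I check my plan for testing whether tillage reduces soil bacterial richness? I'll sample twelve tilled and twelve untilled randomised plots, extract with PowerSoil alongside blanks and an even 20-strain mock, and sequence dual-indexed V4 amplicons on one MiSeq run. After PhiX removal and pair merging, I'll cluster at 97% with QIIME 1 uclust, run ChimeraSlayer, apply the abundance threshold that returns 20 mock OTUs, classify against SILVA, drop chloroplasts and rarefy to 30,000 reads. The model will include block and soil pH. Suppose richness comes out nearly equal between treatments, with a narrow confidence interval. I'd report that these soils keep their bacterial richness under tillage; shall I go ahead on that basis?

Nearly equal richness is informative only if the pipeline could have detected a loss. Randomised plots and a single run limit field and batch confounding, while blanks and dual indexing help with contamination and misassigned reads. Rarefying to 30,000 reads will miss some soil taxa, but still allows a comparison at a stated depth.

The abundance threshold is more troubling. Each strain in the even mock contributes roughly 5% of reads, far above most errors. Greedy uclust clustering tends to generate many spurious OTUs, and ChimeraSlayer leaves some chimeras behind, so reaching exactly 20 means raising the cutoff above the most abundant artefact. This costs nothing in the mock, which has no rare members to lose.

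In soil, most taxa are rare. As a rough illustration, a cutoff of 0.1% would discard everything below 30 reads in 30,000, potentially reducing thousands of OTUs to one or two hundred. Tillage could eliminate many rare taxa while leaving the number of common ones unchanged. That count could also be very consistent between plots, so a narrow confidence interval would offer false reassurance. Simply removing the filter would not solve this, because spurious OTUs would then inflate richness.

There is therefore a high risk that the filter would hide a real loss, and retained richness should not be reported on this basis. Make one change: replace the clustering and mock-tuned cutoff with error-model denoising, such as DADA2 run on the unmerged reads with pooled inference and chimera removal, using the mock only to check accuracy. If the interval still excludes a meaningful decline, it would support similar detectable richness at that depth. The original filter very probably removes much of the relevant diversity, although whether tillage affects that diversity remains open.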